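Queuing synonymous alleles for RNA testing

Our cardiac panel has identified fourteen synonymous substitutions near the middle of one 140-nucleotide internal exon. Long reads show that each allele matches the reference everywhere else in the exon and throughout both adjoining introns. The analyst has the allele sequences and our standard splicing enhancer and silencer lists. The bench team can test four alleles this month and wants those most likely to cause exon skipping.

Use the routine comparison of mutant and reference exon sequences. Intronic motif coverage is needed when sorting real exons from pseudo-exons at different loci, where backgrounds vary and can make an unused segment look convincing. These fourteen alleles share one intronic background, so every motif difference among them lies within the exon.

1. Scan the reference exon on the sense strand with each list, and record how many bases fall within a match. This sets the baseline for all alleles.
2. Repeat for each allele and subtract the baseline. The lengths are equal, so the counts can be compared directly.
3. Put alleles that lose enhancer coverage or gain silencer coverage first, especially those that do both, since either change can weaken inclusion.
4. Send the leading four for RT-PCR with a reference control, because the normal exon may already be skipped at a low level.
5. Record the other ten as untested. Motif lists are incomplete, so a small change does not show that an allele is harmless.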